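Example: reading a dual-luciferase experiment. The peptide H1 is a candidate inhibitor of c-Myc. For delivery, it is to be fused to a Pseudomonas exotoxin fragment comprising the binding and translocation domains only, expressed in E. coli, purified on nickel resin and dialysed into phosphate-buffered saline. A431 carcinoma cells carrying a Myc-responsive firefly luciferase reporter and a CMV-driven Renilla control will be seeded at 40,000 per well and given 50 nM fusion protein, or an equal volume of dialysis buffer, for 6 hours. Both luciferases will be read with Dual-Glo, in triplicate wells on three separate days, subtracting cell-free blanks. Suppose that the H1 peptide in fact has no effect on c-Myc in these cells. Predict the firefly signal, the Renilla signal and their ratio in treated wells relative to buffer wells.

Firefly, Renilla and their ratio should all be about the same as in the buffer wells, giving relative values near 1.0 within ordinary well-to-well and day-to-day scatter.

The word exotoxin might suggest that the carrier will shut down translation and lower both signals. However, that activity requires the catalytic domain, which ADP-ribosylates elongation factor 2 and is absent from this construct. The binding and translocation domains bring cargo into the cell, and at 50 nM for 6 hours they should not appreciably change protein synthesis, viability or cell number. Dialysis removes the imidazole from the nickel purification, and the control wells receive the same volume of the same buffer.

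Since H1 has no effect on c-Myc, the Myc-responsive promoter should drive firefly expression at its usual rate. The CMV promoter likewise continues to drive Renilla. After blank subtraction, dividing one unchanged signal by the other gives an unchanged ratio, and the experiment correctly reports no inhibition of Myc-dependent transcription.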